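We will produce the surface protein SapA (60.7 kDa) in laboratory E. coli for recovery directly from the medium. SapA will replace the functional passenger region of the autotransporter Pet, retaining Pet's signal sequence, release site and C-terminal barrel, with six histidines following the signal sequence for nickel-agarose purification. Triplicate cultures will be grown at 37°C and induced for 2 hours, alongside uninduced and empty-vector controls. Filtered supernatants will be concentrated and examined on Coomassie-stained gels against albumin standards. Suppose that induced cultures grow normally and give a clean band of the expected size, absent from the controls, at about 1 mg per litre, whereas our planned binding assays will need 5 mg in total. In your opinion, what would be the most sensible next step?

Let's start with whether anything needs fixing before we grow more. The histidines sit just after the signal sequence, so they could slow cleavage or export. But we already have a clean, induction-dependent band of the right size in the medium, with normal growth, which argues for secretion rather than lysis. Any tag penalty is already included in our 1 mg per litre. Removing the tag would need to improve yield severalfold to repay the recloning and harder purification, and nothing here suggests that it would.

Next we consider recovery. Our protein is dilute, and spent medium can interfere with nickel binding through its pH and competing or chelating components. That could cost us a meaningful fraction, but concentrating and exchanging into binding buffer near pH 8 handles it. The tag should remain on the released protein, since it lies between the signal cleavage site and the release site. At a rough 50 to 70% recovery, we need 7 to 10 litres, rather than the 5 litres that perfect recovery would imply.

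So the sensible next step is to keep the construct and scale up to about 10 litres in well-aerated flasks under the same induction conditions. We can take the first litre through filtration, concentration, buffer exchange and nickel-agarose to measure actual recovery and check that the purified SapA is soluble and behaves in the binding assay. We then adjust the remaining volume to deliver our 5 mg.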